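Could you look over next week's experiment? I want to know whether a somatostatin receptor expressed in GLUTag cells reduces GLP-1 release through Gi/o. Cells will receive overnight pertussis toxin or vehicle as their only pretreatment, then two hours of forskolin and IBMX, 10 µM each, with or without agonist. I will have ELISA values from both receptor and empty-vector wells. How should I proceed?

Your stimulus suits this question. Forskolin/IBMX becomes misleading in GLUTag cells when the inhibitor is the Gq blocker YM-254890, which suppresses that response by itself. You are using pertussis toxin, which leaves basal and stimulated secretion unchanged in control cells.

Express secretion with agonist as a percentage of the matching stimulus-only value, separately for toxin and vehicle, and look over the raw numbers and empty-vector wells as usual. Keep forskolin/IBMX, and read loss of the agonist's inhibition after pretreatment as evidence of Gi/o dependence.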